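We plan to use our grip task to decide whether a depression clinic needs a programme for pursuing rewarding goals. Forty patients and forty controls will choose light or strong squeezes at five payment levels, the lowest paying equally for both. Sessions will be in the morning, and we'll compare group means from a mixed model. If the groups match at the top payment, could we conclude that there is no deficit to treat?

Your decision would rest on an average over people who may choose in quite different ways. Wherever an unresponsive portion is counted with a responsive one, a real change gets watered down. Biochemists meet this when an enzyme remodels only the few protein complexes that it binds: measure all the complexes, and nothing seems to happen.

Your untouched complexes would be participants who squeeze hard whatever you pay. They also sit at the ceiling, so they actively pull the mean up. If patients include more of them, matching means could lead you to drop a programme for people who do have a deficit.

Always-hard responders can be about three times as common in patients, creating apparent eagerness at low reward and masking a high-reward shortfall in the remainder. Other labs report mixed results, so check your clinic's sample. Plot individual choices, count these responders in each group, and run the same model with and without them, since participant intercepts may not absorb them. Give contrasts and confidence intervals at every payment. If the fits disagree, report both how often each group responds inflexibly and how the flexible responders differ.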